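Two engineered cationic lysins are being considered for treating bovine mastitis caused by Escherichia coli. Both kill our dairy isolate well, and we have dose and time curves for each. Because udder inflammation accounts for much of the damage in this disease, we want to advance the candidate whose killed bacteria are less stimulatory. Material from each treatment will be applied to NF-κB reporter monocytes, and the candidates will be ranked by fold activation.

These readings arise when bacterial components reach monocyte receptors, so they reflect only what survives sample preparation. Cationic lysins may gather lipopolysaccharide, peptidoglycan and DNA into aggregates too large for a sterilizing filter. Routine filtration could therefore reduce a severalfold response to baseline and favor the wrong candidate. We will rank the enzymes using unfiltered material that has passed a plating check.

1. Washed bacteria will be treated in endotoxin-free buffer under conditions that leave no colonies in a pilot.
2. Some whole lysate will be reserved. The remainder will be spun at 6,000 × g for five minutes, a provisional setting, and part of the supernatant will be filtered at 0.22 µm for comparison only.
3. We will neutralize residual lysin in the plating aliquots and spread 100 µL per fraction. Plates must be blank after at least overnight incubation at 37°C, giving a detection limit near 10 CFU/mL. Growth will prompt stronger treatment or a smaller inoculum.
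4. Fractions will be resuspended and tested at several dilutions in triplicate. About 50,000 monocytes in 180 µL will receive 20 µL for 20 hours, with antibiotics active against the isolate.
5. Controls will comprise buffer, each lysin alone, untreated culture filtrate and a known agonist. Viability will be measured because toxicity also lowers the signal.
6. Fold activation will be sample signal divided by vehicle signal. For responses in the linear range, with unfiltered activity clearly above baseline, filtration loss will be (unfiltered fold − filtered fold) / (unfiltered fold − 1). Centrifugation loss will be calculated likewise, and whole lysate will decide the ranking if spinning removes activity.

An active untreated filtrate will not count as validation of the filter, since it contains no lysin. Evidence for this loss is narrow and aggregation is unproven, so each candidate will have its own paired comparison.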